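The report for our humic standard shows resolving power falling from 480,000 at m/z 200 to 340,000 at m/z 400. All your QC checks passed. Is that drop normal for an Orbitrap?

Yes, that is normal. At a fixed transient length, Orbitrap resolving power falls with the square root of m/z. Doubling m/z therefore divides it by 1.414, which takes 480,000 to about 339,000. Your 340,000 is just what it should be, and nothing needs adjusting or rerunning.

The reason is that heavier ions oscillate more slowly and complete fewer cycles during the measurement. The nominal resolution setting is usually quoted at m/z 200, so it is higher than you will get across most of a humic spectrum. Further up the range, you can expect these values:

- At m/z 500, resolving power should be about 304,000, giving a peak width of 1.6 mDa at half height.
- At m/z 600, it should be about 277,000, with a width of 2.2 mDa.
- At m/z 800, it should be about 240,000, with a width of 3.3 mDa.

What matters for formula assignment is whether those widths separate the pairs you care about. Allow roughly two peak widths for a dependable separation, and more when one peak is much smaller.

- The 36.4 mDa spacing between CH4 and O is easily resolved throughout, so the main CHO series are well separated.
- The 3.4 mDa split between C3 and SH4 is comfortable to about m/z 500 and becomes marginal above 600, so treat heavier sulfur assignments more cautiously.
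- The 2.4 mDa split between sodium adducts and protonated ions is comfortable to about m/z 400, and mainly matters in positive mode.

You can go ahead with your samples on the same settings. Keep the resolution, ion target and scan range constant across the set, since changing them alters how many formulas you detect. In your methods, quote the value at m/z 400 as well as the nominal setting, because that is where FT-ICR studies of humic material usually report it.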